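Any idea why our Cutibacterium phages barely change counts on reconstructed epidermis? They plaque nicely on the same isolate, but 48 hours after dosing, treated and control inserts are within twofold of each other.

My best bet is that the bacteria are barely growing. Plaque assays use actively dividing cells under anaerobic conditions, whereas Cutibacterium on an air-exposed insert can persist without supporting much phage replication. Check whether your control counts rise between dosing and 48 hours.

1. If they are flat, suspect physiology first. Wash cells off an insert and challenge them immediately in buffer and in anaerobic broth, alongside log-phase cells. Killing that requires regrowth supports this explanation. Try a lower inoculum, around 10^4 to 10^5 CFU per square centimeter, add artificial sebum, and dose once counts are climbing. Reduced oxygen may help, provided the tissue stays viable.

2. If they are rising, suspect poor contact, because phages cannot diffuse across dry stratum corneum. Compare your usual application with the same dose in 50 to 100 µL per square centimeter, kept wet for four to six hours. If that works, keep the larger volume or use a hydrogel.

3. If neither helps, too few active phages may be reaching clumped cells. Titer surface washes at 0, 6 and 48 hours, including inserts without bacteria to distinguish decay from amplification, and try daily doses of 10^8 to 10^9 PFU per square centimeter.

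Retest a few survivors for resistance, and add a 24-hour count to catch killing followed by regrowth. Pellet and wash samples before plating to limit killing on the agar.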